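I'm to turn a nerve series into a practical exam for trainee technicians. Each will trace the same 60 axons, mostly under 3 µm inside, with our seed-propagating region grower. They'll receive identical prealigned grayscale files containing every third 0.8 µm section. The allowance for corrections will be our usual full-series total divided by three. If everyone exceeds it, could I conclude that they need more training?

Unequal material would be the usual objection, but everyone gets the same files and axons.

What bothers me is dividing by three. That assumes a step stays equally easy as it lengthens. Whenever a search begins at an object's last known position, older information makes a miss likelier, especially for a small object.

These seeds will cross 2.4 µm at a time, and minor bends or alignment errors will probably strand many outside their axons. Even an expert could need around four times my allowance. I would be failing trainees for my choice of images.

With axons below roughly 4 µm, misses grow faster than the image count shrinks. Taking every third section means about 45% more corrections in total, though that is only a rough guide. I'll supply every 0.8 µm section, shorten the stretch of nerve if the exam runs long, and set the allowance by tracing those exact files myself.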